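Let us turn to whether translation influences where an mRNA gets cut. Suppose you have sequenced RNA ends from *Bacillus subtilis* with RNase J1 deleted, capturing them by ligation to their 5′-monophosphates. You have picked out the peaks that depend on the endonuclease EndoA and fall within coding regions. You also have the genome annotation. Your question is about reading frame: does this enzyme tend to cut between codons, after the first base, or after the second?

Before you assign any frames, ask which molecules reached the sequencer. EndoA's immediate product begins with a hydroxyl, so the ligase ignores it. It becomes visible in this mutant after something, still unidentified, takes off two nucleotides and leaves a monophosphate. The true first nucleotide, +1, is nearly blank, and the reads pile up at +3.

Now imagine a cut exactly between codons. Its peak lands on the third base of the next codon, and you would announce cleavage after the second base. Deeper sequencing would only make you more confident in the wrong frame.

So take the most upstream peak of each cluster, step back two nucleotides, and check for EndoA's recognition motif. Inspect the later peaks before counting them, because further trimming can scatter one cut across different frames.

Since the offset is not guaranteed at every site, confirm your starts with a library indifferent to end chemistry, such as one made by cDNA circularization. Then tabulate frames, counting each cut once, and compare them with the frames of all available motifs.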